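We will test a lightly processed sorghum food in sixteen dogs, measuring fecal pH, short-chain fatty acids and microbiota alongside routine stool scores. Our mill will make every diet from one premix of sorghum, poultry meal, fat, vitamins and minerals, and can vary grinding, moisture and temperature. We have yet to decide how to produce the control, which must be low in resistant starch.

When a control must lack something, I ask what takes its place, because the replacement may have an action of its own. In dog trials, exchanging starch for about 45% dextrose can produce diarrhea, probably by attracting water into the gut, and the resulting fecal profile can make the test food look prebiotic. The evidence is mixed, and is best checked against a trial's own stool scores.

That problem requires a large sugar load, though, and your fixed premix supplies none. Cooking will make its starch more digestible while leaving it as starch.

The conventional method is therefore suitable. Grind the premix finely, extrude it thoroughly with ample moisture and heat, and assay resistant starch in the finished foods as usual. Then run the trial with the monitoring already planned.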